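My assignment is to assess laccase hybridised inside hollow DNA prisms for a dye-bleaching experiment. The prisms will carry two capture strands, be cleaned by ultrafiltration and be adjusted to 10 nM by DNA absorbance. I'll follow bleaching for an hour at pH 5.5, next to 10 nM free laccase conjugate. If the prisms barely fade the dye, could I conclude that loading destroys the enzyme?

The comparison sets a mole of holders against a mole of catalyst. Output per holder combines how many are filled with how fast each occupant works, and a confined occupant may see a different supply of substrate. Intact laccase in sparsely filled prisms could thus look dead, and I'd discard a design that only needed a higher dose.

I can only suspect this for laccase, since even the horseradish peroxidase evidence points both ways. Four-strand open tubes of unknown occupancy can run about fivefold below free conjugate with o-phenylenediamine at pH 5, and lower with tetramethylbenzidine. Closed, well-loaded cages can run 9–10 times above free enzyme with ABTS at pH 7.5. The reason for the gap is untested.

Weak bleaching would therefore show only low activity per prism. Before settling on a dose, I'll titrate from 1 nM towards 400 nM with our dye and buffer, adding non-capturing prisms to the free reference. Prisms without capture strands will also go through loading and cleanup as a carryover control. I'll then divide 10 nM by the per-mole ratio of prism to conjugate initial rates, and check the fading at one hour.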